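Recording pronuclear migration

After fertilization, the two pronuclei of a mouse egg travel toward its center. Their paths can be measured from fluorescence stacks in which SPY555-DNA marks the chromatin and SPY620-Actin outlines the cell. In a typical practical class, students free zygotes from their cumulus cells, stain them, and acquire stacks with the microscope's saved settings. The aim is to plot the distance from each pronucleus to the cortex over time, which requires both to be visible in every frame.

Dissolve the zona pellucida before the zygotes meet the dyes. Small probes might be expected to pass freely through this porous layer, yet mouse zygotes reportedly stain far more strongly after its removal. Compensating for faint pronuclei with extra illumination instead risks harming the cell during a long recording.

Treat small batches with acid Tyrode's under continuous observation. As soon as the zona vanishes, pass them gently through several drops of KSOM. Label in 500 µL of oil-free KSOM containing 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin for 90 minutes at 37°C in humidified 5% CO₂. Wash into medium containing 1:1,500 of each probe, load the chamber, and overlay with mineral oil last.

Replace the saved settings with ones piloted on these stripped zygotes, because values suited to intact cells may overexpose them. Unstained controls, including stripped ones, help distinguish acid injury from dye or light damage.

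Support for removal is qualitative and comes from a single laboratory. A class can check it by imaging stripped and intact siblings at matching, unsaturated settings and comparing background-subtracted intensities.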